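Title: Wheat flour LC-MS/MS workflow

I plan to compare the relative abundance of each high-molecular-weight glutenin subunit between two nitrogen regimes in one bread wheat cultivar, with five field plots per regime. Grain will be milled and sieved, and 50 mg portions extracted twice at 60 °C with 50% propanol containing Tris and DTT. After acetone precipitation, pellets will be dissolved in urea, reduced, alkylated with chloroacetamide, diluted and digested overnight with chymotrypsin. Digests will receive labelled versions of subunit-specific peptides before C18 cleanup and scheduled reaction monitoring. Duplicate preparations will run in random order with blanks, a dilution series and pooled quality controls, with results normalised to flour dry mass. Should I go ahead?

Nitrogen will probably raise grain protein, so I am looking for any step that handles richer flour less efficiently. A 50 mg portion holds roughly 5 to 7 mg of protein, of which perhaps 0.5 mg is high-molecular-weight glutenin. Extraction depends on reducing the polymer, and I estimate about half a micromole of disulfide per portion. A millilitre of extractant at customary DTT concentrations supplies tens of micromoles, so two warm extractions should have ample capacity under either regime.

Digestion deserves more thought, because the labelled peptides arrive afterwards and cannot correct for incomplete cleavage or precipitation losses. Chymotrypsin suits these proteins, which have few lysines and arginines, but it will release different peptides with different yields. That would undermine absolute amounts or molar comparisons between subunits. Here, however, each subunit is compared with itself in the same cultivar, so sequence-dependent yields should largely cancel. A protein difference of roughly a third shifts the enzyme-to-substrate ratio only modestly for an overnight digest.

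Gliadins and low-molecular-weight glutenins will be extracted too, outweighing the targets several times over. Their peptides could compete for C18 capacity or suppress ionisation, but the standards are added before cleanup and share both effects. The dilution series should expose a saturating response, while the blanks and pooled controls cover carryover and drift. Similarity between subunits is handled by monitoring specific peptides.

Normalising to dry mass gives abundance per unit of flour. All subunits may therefore rise together as protein increases, which would be a real result on that basis, and their fold changes can still be compared.

I would go ahead as planned. I am fairly confident that none of these risks is large enough to distort the comparison of each subunit between nitrogen regimes.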